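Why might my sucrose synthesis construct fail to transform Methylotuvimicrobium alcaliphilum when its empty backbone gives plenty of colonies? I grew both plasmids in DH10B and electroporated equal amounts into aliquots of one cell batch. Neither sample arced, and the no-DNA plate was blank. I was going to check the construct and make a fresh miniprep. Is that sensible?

Yes, go ahead. The propagation host becomes a suspect in this species when it lacks Dcm methylation, alone or together with Dam. Both your plasmids came from DH10B, which has both enzymes, so changing hosts is unnecessary. The successful backbone points to the construct or its preparation. Check its concentration and integrity, sequence the insert, marker and replication region, and make a clean preparation from a verified DH10B clone. Repeat beside the backbone at equal molar amounts. If it still fails, investigate insert size or the burden of expression.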